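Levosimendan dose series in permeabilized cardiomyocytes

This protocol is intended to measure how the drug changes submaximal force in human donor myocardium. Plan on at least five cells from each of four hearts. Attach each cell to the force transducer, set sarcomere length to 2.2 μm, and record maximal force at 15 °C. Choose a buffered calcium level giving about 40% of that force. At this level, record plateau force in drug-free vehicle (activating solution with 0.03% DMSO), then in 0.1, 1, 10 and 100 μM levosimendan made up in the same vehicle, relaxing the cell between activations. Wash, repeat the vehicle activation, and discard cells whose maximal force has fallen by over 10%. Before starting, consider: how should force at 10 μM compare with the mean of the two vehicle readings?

Let's start with where we sit on the force–calcium curve. At 40% of maximum it is steep, so a small gain in calcium sensitivity gives a visible gain in force. Levosimendan stabilizes the calcium-bound state of cardiac troponin C, which stays in place after permeabilization. With calcium buffered and the membranes gone, we are looking at a direct myofilament effect.

Could DMSO distort the comparison? It can alter force at percent-level concentrations, but we have only 0.03%, about 4 mM, and it is the same in every solution. To mislead us, it would have to change the drug's action substantially, which is implausible at that level.

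We should also consider rundown, since the doses always ascend. We reject cells that lose over 10% of maximal force, and averaging the bracketing vehicle readings cancels most of the remaining drift. Any incomplete washout would raise the second reading and slightly shrink the apparent effect.

So we expect force at 10 μM to exceed the mean of the two vehicle readings. As a rough estimate, the gain should be 10–30%, taking us from 40% to around 44–52% of maximum, and we can attribute it to calcium sensitization.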